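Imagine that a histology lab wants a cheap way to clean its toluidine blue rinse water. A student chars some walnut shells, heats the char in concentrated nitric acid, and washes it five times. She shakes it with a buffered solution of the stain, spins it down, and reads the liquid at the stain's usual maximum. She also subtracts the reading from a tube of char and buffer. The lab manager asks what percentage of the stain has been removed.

She should not give him a number yet. Char oxidized this hard can keep shedding brown fragments after many washes. These seem to bind dissolved dye, and its band can move roughly 35 nm toward the red. Her reading would then fall even if all the stain were still going down the drain.

What about her blank, you ask? It contains no dye, so it accounts only for the fragments' own color.

Have her shake char in plain buffer at the same dose, pH and contact time, then centrifuge. Brown liquid is a warning. Next she scans that liquid, the test supernatant and a dye-only control, and subtracts the first spectrum from the second. Do peak position and shape match the control within replicate scatter? Does dye added to the char-free liquid respond as it does in buffer? If so, removal is 100 × (C0 − Cf)/C0, using the control and residual concentrations.

If the band has moved, she reports the leaching and shift and says this assay cannot measure removal. The evidence is narrow, so only her own scans can settle it for walnut shells.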